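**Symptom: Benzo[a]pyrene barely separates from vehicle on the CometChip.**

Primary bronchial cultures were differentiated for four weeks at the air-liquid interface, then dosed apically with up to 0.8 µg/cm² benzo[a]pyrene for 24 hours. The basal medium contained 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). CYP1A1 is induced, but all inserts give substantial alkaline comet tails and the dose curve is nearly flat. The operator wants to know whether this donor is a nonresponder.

Calling the donor a nonresponder could mistake a crowded measurement range for an absence of damage. Inhibitor concentrations that suit monolayers raise breaks in differentiated cultures even with vehicle alone.

**Confirm the cause.** Compare vehicle inserts with and without inhibitors. If both are high, also examine the digestion and time spent at room temperature.

**Correct it.** Cut both inhibitors to a quarter, giving 0.25 mM HU and 2.5 µM AraC basally for the full exposure. Bracket this with 0, 0.125, 0.5 and 1 mM HU at the same 100:1 ratio, since the recommendation comes from one laboratory and donors may differ. Challenge each level with vehicle and about 0.57 µg/cm² benzo[a]pyrene. Doses of 0.23 µg/cm² or less may be undetectable. Do not simply abandon the inhibitors, because repair gaps then close too quickly to register.

**Accept the fix** when benzo[a]pyrene separates clearly, the inhibitors are not cytotoxic, and controls sit near 20% tail DNA, with 20–30% as the ceiling. Repeat the dose curve with and without inhibitors, using matched vehicle controls.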